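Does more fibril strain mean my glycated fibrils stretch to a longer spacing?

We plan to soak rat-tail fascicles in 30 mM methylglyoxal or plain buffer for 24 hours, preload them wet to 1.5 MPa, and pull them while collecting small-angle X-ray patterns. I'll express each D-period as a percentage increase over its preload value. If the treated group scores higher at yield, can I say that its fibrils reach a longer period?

Not from strain alone. In rat-tail tendon, your treatment shortens the preload period, D₀, by nearly 2 nm. Since strain is (D − D₀)/D₀, that would add about three percentage points even if both groups finished at an identical period.

Before normalising, compare D₀ between groups using each run's first frame, at matched preload and hydration. If it differs appreciably, report starting period and absolute D at yield alongside strain and stress. Write "reach a longer period" only if the treated fibrils' D, in nanometres, exceeds the controls'.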